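The time it takes for mouse mortality to double can lengthen convincingly under a drug in one cohort and barely move in the next, although both live longer. Probably the fitted curve's parameters trade off as husbandry shifts the timing of deaths. One cohort's confidence interval contains none of that variation.

Similarly, a lineage dated from DNA and one distant fossil can become millions of years older or younger when incomplete samples are filtered differently. Resampling gives no warning, since each replicate uses the same filter. Both intervals leave out whatever was held constant.

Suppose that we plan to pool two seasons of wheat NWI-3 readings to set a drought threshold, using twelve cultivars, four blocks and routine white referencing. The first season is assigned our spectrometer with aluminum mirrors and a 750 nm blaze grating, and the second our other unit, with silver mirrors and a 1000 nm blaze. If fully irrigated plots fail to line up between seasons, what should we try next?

Each season is a cohort, and each optical build, like the filter, is inherited by every block. More blocks would only sharpen the mismatch. We might blame weather for an instrument shift of either sign, and set the threshold too wet or too dry.

Different mirrors and gratings can offset this 970 nm index despite the white panel. Unlike cohorts, though, instruments can be run under identical conditions and brought to one scale:

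1. Read the same plots simultaneously with both units, covering our full wet-to-dry range and matching height, field of view, panel and smoothing.
2. Plot first unit minus second against the pair's mean.
3. If there is no trend, add the mean difference to the second season. Otherwise, convert by Deming regression.
4. Check that corrected differences center on zero in held-out plots, preferably from another day.
5. Compare seasons again, interpreting only gaps beyond the combined calibration and sampling uncertainty.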